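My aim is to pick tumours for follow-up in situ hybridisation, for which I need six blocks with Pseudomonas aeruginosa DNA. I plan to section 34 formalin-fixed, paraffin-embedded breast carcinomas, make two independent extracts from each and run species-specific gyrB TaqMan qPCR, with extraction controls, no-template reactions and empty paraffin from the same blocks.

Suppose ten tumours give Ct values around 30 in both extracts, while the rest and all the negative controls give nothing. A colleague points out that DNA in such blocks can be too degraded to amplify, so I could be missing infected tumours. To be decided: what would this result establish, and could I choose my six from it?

Yes, six blocks can be chosen from those ten. The result would establish that ten of the 34 contain reproducibly detectable Pseudomonas aeruginosa DNA, which is what the selection requires.

A Ct around 30 typically represents very roughly a hundred to a few hundred copies, well above the range where detection becomes erratic. Agreement between independent extracts argues against a stray contamination event. The clean extraction controls, no-template reactions and empty paraffin, together with 24 negative tumours, argue against a background from reagents or wax.

The colleague is right that degradation can hide positives, but it removes signal and would not create a repeatable, species-specific one. Missed tumours would matter if the aim were to estimate prevalence or declare the other 24 free of the organism, or if fewer than six positives had turned up. Here there are four to spare, and any missed blocks would only lengthen a list that is already long enough. The remaining tumours should simply be recorded as "not detected".

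Choose the six with the best-preserved morphology and most remaining tumour, favouring lower and closely matching Ct values, and keep the other four in reserve. Cut the hybridisation sections as close as possible to those used for extraction. The hybridisation can then address where in the tissue the bacterial signal lies.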